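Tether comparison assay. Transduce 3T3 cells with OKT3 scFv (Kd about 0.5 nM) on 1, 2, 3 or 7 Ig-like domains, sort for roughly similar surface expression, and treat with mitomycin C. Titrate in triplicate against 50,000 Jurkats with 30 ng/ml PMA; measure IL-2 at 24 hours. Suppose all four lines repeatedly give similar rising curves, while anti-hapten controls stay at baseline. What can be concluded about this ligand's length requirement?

If close membrane apposition were essential for this ligand, the seven-domain construct should perform poorly. At roughly 3 to 4 nm per domain, it could add about 20 nm relative to the shortest tether, enough to weaken exclusion of CD45 from the contact. Flexible tethers can tilt, so the actual gaps may differ by less than this.

The PMA deserves a moment's thought, because it activates PKC and Ras downstream of the receptor and could conceivably make every line look active. For that to explain the result, IL-2 production would have to be largely independent of the displayed OKT3. However, Jurkats also need a calcium signal to activate NFAT, and PMA does not supply it. The anti-hapten cultures contain the same PMA and fibroblasts and remain at baseline, while IL-2 rises with the number of OKT3-bearing cells. Each construct must therefore be triggering the receptor.

Sorting makes it unlikely that a large excess of the long construct is compensating for inactivity, and the repeated titrations show that the agreement holds across a range of stimulator numbers. Those titrations vary the number of presenting cells at a fixed ligand density, so the finding applies to the expression level and affinity tested.

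High-affinity OKT3 scFv does not need a short tether to trigger Jurkat cells under these conditions. It stimulates IL-2 production about equally well on one, two, three or seven Ig-like domains.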